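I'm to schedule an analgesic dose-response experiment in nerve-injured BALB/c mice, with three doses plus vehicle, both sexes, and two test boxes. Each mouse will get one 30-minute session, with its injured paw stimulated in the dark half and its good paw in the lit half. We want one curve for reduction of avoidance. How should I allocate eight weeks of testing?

One curve presumes that all my animals belong to a class, those that would avoid if untreated. Members who lack a class's defining response distort its average. Yeast catalogues of unstable RNAs have this trouble: some entries, possibly misclassified, fail the instability test and give the average profile a feature that confirmed members lack.

My doubtful members could be an entire sex. In C57BL/6J mice, females may show no avoidance where males do, although total time in light is similar. That finding is tentative and unexplained, so for BALB/c I can only suspect it. It would flatten my curve and understate the maximum effect.

The opening weeks therefore go to a vehicle pilot in each sex, with sham and unstimulated controls. Injured, stimulated mice should gain time in light between the first and last five minutes. I'll reserve time to try stronger or more frequent stimulation if either sex doesn't. Dosing follows, with concurrent vehicle groups checked the same way. I'll fit a shared curve only if both sexes pass and behave comparably, and list a sex that still fails as inconclusive.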